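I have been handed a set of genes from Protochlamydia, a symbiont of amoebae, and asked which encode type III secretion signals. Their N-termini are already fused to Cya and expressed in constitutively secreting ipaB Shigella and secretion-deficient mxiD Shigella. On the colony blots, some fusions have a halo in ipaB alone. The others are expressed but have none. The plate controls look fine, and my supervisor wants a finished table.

I cannot fill in the negatives yet. Colony blots miss real secretion even with good expression and working controls, so every fusion without an ipaB-only halo needs a liquid test.

I will split exponential cultures of both strains into pellet and supernatant, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot for Cya. For each construct, cAMP receptor protein must stay in the pellet, and IpaD must reach the ipaB supernatant.

Concentration can make a trace of an abundant protein look convincing. I will therefore calculate (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities and c is the supernatant-to-pellet ratio of culture volumes loaded. There is no validated cutoff, so known secreted and non-secreted fusions go alongside.

A clear share released only by ipaB earns "signal". Absence despite expression, or a trace despite very high expression, earns "no signal". Failed expression, failed controls or mxiD release means "unresolved". Since this organism is new to us, I will also check false positives with fusions from its cytosolic proteins.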